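A brain imager would naturally assume that two filters of equal width smooth equally. One confined by anatomical borders actually pools fewer voxels, so a score that punishes smoothing can favour it whether or not the anatomy helps.

Gait tests carry a similar assumption, that shorter steps mean weaker legs. Among mice with spinal cord injury from compression, the abler group can take shorter steps, probably to limit pain. Both comparisons overlook another difference that moves the score.

Exercise.

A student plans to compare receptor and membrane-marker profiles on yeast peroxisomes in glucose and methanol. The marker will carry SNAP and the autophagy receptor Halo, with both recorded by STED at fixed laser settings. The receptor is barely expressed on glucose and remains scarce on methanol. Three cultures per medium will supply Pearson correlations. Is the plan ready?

Solution. The overlooked difference here, corresponding to voxel pooling or pain, is receptor supply. Sparse detection probably pushes r furthest towards zero on glucose, inviting the unsupported claim that the proteins are independent there.

The plan needs changing, because STED dots that locate a scarce protein may not support correlation. Use Halo, the more efficient label, in place of SNAP on the marker, and outline it by STED. Measure receptor-GFP confocally and pilot on glucose. Report intensity with r, match organelle sizes, and treat near-zero values from dim peroxisomes, or those below about 250 nm, as inconclusive.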